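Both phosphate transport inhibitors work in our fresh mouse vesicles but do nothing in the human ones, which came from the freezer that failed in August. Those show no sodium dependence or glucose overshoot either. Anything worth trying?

Probably not with those vesicles. Losing both sodium dependence and the glucose overshoot means they are almost certainly leaky or inactive after the thaw. There is no sodium-driven transport left to block, so the result tells you nothing about whether your inhibitors work in humans, and resealing is unlikely to help.

I'd look for aliquots stored elsewhere, or make new vesicles by magnesium precipitation from fresh nephrectomy cortex or tissue that has stayed at −80°C. Tissue from the failed freezer merits one small pilot at most.

Test each new preparation for glucose overshoot first, using a 100 mM inward sodium gradient against potassium, sampling at about 15 seconds, one minute and 60 to 90 minutes. Run mouse vesicles alongside, including a frozen aliquot to check your freezing method. Once sodium-dependent phosphate uptake is clear, try the inhibitors again. Snap-freeze single-use aliquots and split them between two freezers, or use liquid nitrogen.

If tissue is hard to get, cells expressing the human transporter will answer the species question faster. Keep the old vesicles for working up blots or mass spec, though I wouldn't trust them for comparing abundance without checking for degradation.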